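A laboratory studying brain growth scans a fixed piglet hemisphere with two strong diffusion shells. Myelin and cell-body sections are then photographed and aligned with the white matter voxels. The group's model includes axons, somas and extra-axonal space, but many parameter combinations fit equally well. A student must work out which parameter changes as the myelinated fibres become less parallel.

White matter with less parallel fibres tends to contain less myelin. Spreading fibres and removing axons both reduce anisotropy, but spreading leaves the direction-averaged signal untouched.

**1. Why would regressing on fibre spread by itself mislead the student?**

The slope would include the accompanying fall in density. Because the two explanations are separated mainly by the averaged signal, even a small drop there can give near certainty to extra-axonal space replacing axons. Adjusting for density is therefore the step most likely to change the answer.

**2. How should the student estimate and identify the change?**

Calculate area fraction and structure tensor dispersion for both stains, and examine their correlations. Describe each shell by its l=0 and l=2 rotational invariants. Fit Y = Xβ with all four centred metrics at once, plus an intercept that supplies the baseline. Form Δy = βδ, where δ spans the metric's 0.1th to 99.9th percentiles, and resample voxels to get its covariance C.

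Next, draw roughly 20,000 parameter sets from priors appropriate to fixed young tissue. Nudge each parameter, trading fractions in pairs so that they still total one. Learn how the signal derivative's mean μ and covariance Σ depend on baseline. Evaluate Δy ~ N(aμ, a²Σ + C) for every candidate, integrating over change size a in both directions, and scale the scores to sum to one.

**3. When should the winner be believed?**

It must resemble the data, since the best of several bad candidates can still score highly. Overlay the measured and predicted patterns, calculate their chi-squared distance, and call a mismatch unexplained. For pure dispersion, every shell's mean should hold steady. Refit each metric singly, as a changed winner reveals shared variance. The approach has had little testing, considers only one parameter or swap at a time, and cannot adjust for unmyelinated axons, which matter in a young brain.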